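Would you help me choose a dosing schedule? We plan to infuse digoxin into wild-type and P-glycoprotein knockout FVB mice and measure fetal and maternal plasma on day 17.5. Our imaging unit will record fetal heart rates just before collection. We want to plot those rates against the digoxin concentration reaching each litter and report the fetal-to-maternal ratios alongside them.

Your design fits your question. Digoxin misleads when used to gauge placental P-glycoprotein in late-pregnant FVB mice, where deleting that working pump barely moves its fetal ratio. You want exposure to digoxin itself, and measuring it gives exactly that, however it crosses the placenta.

Infuse 230 µM digoxin subcutaneously at 1.0 µL/h for 72 hours, finishing on day 17.5. Record heart rates, collect paired plasmas, and divide fetal by maternal concentration. Expect similar ratios in the two genotypes. Go ahead with digoxin and plot heart rate against the measured fetal level.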